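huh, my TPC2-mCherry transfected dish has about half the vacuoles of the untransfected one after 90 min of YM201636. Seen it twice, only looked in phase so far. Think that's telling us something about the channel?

It could be. TPC2 is activated by PI(3,5)P2, which YM201636 depletes, so extra channel might preserve enough sodium efflux to limit osmotic swelling. But transfected versus untransfected also compares reagent exposure, cell health and density, and I'd rule those out first. YM201636 can precipitate with leftover transfection reagent, so that dish may have had less dissolved drug. PEI and lipid reagents also end up in the compartments you're scoring.

The quickest test is to switch on the red channel and compare mCherry-positive cells with their negative neighbours. If only red cells are protected, especially in proportion to expression, that points to the construct. If both are, suspect the transfection and look for precipitate. Check for red rings too, since smaller vacuoles are easily missed in phase.

Next time, wash every dish at least three times with warm complete medium before dosing. Include reagent alone, LAMP1-mCherry as a membrane protein control, and pore-dead TPC2 L265P, each with DMSO and drug. Match density, image at 0, 30, 90 and 180 minutes to distinguish delay from prevention, and score vacuole number and total area blind in about 50 cells per condition across three experiments. Area matters because fewer, larger vacuoles could just mean more fusion.

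Protection by wild type but not L265P at similar brightness would be good evidence for ion conduction. If both protect and LAMP1 doesn't, think about lipid binding or trafficking effects instead.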